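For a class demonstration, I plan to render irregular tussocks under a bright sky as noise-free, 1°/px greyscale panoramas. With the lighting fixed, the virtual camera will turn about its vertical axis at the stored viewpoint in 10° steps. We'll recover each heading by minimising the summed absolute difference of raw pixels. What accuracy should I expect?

A score dominated by one strong contrast can mislead when that contrast belongs to something unstable. This is probably why bright sky hurts raw pixel matching: it emphasises nearby plant outlines, which shift most when the camera changes position. Comparisons involving displacement therefore need a baseline with the sky zeroed.

Your camera, however, never leaves the stored viewpoint, so there is no parallax. Each view is the original panorama shifted by a whole number of columns. At the correct rotation, every pixel matches, sky included, and an irregular scene offers no second perfect match.

Use raw greyscale as planned, and expect the exact heading every time, with a minimum difference of zero.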